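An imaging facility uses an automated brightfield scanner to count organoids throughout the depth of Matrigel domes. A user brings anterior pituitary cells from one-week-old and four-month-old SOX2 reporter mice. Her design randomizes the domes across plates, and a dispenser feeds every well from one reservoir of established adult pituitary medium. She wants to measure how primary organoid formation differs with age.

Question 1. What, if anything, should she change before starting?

She should add a second reservoir holding a reduced medium and grow both ages in both media. The full adult formula inhibits outgrowth from neonatal cells, so even perfect counting would understate their lead. Randomizing wells cannot correct that. Simplifying the formula should increase neonatal counts sharply with little effect on adults.

The new reservoir holds her supplemented serum-free DMEM/F12 with the customary amounts of RSPO1, EGF, SB202190 and cholera toxin. Neonatal cells need all four. It contains no FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 or nicotinamide.

Question 2. How should she run and analyze the plates?

She needs a minimum of three separately prepared suspensions at each age, each shared between the reservoirs at 10,000 cells per dome. All wells follow the same dispensing and scanning program, ending before any passage. The age contrast in reduced medium is her primary result, and the contrast in full medium accompanies it. A mixed model with age, medium, their interaction and a random term for suspension tests whether the gap depends on medium.

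She should also measure the SOX2-positive fraction before plating, because stem cells are severalfold more common in pups. She then reports both count ÷ cells plated and count ÷ (cells plated × SOX2-positive fraction).

Question 3. What would make the result believable?

The supporting evidence covers only one neonatal age in one laboratory, so her own controls matter. The wider gap must come from extra neonatal organoids, with adult output preserved. Staining should show that the scanned objects express SOX2 and lack pituitary hormones.

If the yields behave otherwise, she can dispense media that each lack one factor and look for rises and falls relative to the full formula. She keeps the factors whose loss reduces counts, then validates them together in both age groups, since single omissions can overlook redundancy.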